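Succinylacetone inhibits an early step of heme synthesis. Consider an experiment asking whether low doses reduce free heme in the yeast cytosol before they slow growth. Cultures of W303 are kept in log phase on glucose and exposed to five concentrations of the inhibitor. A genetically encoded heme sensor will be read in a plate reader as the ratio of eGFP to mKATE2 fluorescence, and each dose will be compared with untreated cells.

Begin with the strain's HAP1 genotype, because it determines which sensor can respond. Convention favors the moderate-affinity HS1-M7A, typically 20-50% occupied, and dismisses the high-affinity HS1 as saturated. Both expectations come from S288C derivatives, in which HAP1 is defective. W303 has functional Hap1 and far less free heme, apparently in large part because cytosolic catalase removes the peroxide that mobilizes heme. The cells are not deficient, and their total heme is actually higher.

In W303, therefore, M7A is usually only a few percent occupied, and it may give a flat dose response despite real depletion. HS1, at about 70%, is the appropriate choice.

For each sensor, obtain R_empty from heme-depleted W303 and R_full from permeabilized, hemin-saturated W303. Convert each ratio R by the formula occupancy = (R − R_empty)/(R_full − R_empty). Read both sensors in untreated cells before dosing, and keep the one whose room to fall most clearly exceeds replicate noise. This check matters because the W303 figures rest on limited data, M7A sometimes starts higher, and the advantage of HS1 is inferred from baselines. Plot occupancy and growth against dose.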